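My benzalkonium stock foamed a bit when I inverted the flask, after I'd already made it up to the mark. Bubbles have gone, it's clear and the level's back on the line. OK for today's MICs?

Yes, go ahead and use it. Benzalkonium is a surfactant, so some foam on mixing is normal and does it no harm. You made it up to the mark before it foamed, and the liquid in the bubbles has drained back, so the concentration is what you intended.

Give it one slow inversion before you draw from it. When you make the dilutions, keep the tip below the surface and mix only to the pipette's first stop, since bubbles in the wells can upset transfer volumes and plate readings.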